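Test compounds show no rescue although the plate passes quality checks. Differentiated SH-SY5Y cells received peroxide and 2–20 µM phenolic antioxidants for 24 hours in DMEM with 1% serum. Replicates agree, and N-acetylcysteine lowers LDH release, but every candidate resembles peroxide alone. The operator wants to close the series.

Recording "inactive" now could discard real protectants. This medium can mask rescue that Neurobasal reveals without pretreatment, while N-acetylcysteine passes in both.

One day before repeating, change to phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27, antibiotics and no serum. Retitrate peroxide to match the injury in parallel DMEM wells, expecting to need less. Apply candidates simultaneously with peroxide for 24 hours. Include 5 µM carnosic acid, the one compound on which this thinly supported effect rests. If it fails in Neurobasal, verify its stock and the injury level before accepting negatives.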